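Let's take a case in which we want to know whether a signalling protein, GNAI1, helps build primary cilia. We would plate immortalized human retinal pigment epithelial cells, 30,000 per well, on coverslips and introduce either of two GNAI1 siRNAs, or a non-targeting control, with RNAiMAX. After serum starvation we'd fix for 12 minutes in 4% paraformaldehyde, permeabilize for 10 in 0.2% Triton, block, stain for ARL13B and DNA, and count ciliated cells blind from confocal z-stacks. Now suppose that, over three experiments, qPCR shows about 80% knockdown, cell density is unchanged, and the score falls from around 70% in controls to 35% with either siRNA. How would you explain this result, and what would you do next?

Let's begin with what we actually counted, which is cells with an ARL13B-positive cilium. ARL13B is a membrane-associated protein that must be delivered there, so could knockdown leave cilia standing but unstained? To account for a fall from 70% to 35%, half of the normally ciliated cells would have to lose essentially all detectable ciliary ARL13B while keeping the axoneme. Modest dimming wouldn't do that, because the signal is normally bright in these cells and we are examining z-stacks. Nothing here points to GNAI1 being an essential ARL13B delivery factor, and severe ARL13B loss itself tends to impair cilia. We can regard this as possible, but less likely than a real loss of cilia.

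Could the cells instead be failing to become quiescent? Cycling cells are less often ciliated, but halving the score would require a large fraction to keep cycling without serum. Unchanged density argues against that, as well as against substantial toxicity or a crowding effect. An off-target effect is also unlikely to give the same result with two different siRNAs, both of which reduce the intended transcript.

So our best explanation is that GNAI1 is needed for efficient formation or maintenance of primary cilia in these cells, and that depleting it roughly halves ciliation. The remaining cilia could reflect residual protein, uneven transfection or compensation by other Gαi subunits.

Next, we would confirm protein depletion and rescue the phenotype with siRNA-resistant GNAI1. In that experiment we would add acetylated tubulin and a basal body marker, which let us measure cilium length and confirm that axonemes are missing, along with Ki-67 for cell cycle state. A time course after serum withdrawal would then separate failed assembly from later loss, while staining for CEP164, CP110 and IFT88 would help locate the defect at the distal appendages, cap removal or axoneme extension.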